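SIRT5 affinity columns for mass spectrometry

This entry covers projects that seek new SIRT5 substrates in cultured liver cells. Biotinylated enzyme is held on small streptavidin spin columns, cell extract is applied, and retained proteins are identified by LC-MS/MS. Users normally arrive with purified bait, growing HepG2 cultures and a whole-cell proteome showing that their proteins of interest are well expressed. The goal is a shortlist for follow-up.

A list of captured proteins reflects their modification state at harvest as well as their abundance. Deacylases often bind substrates better than products, so a plentiful substrate can be absent from the list because the cell has already deacylated it. Step 1 matters most, since nothing in the later steps restores a lost group.

1. Give living cultures 10 mM nicotinamide for 24 hours, and give matched cultures vehicle. This allows acylated proteins to accumulate. Tune the exposure against viability and candidate acylation and abundance.
2. Lyse for 30 minutes on ice in 10 mM Tris-HCl pH 7.4, 150 mM NaCl, 1% NP-40, 10 mM NaF, 10 mM sodium pyrophosphate, 1 mM PMSF and protease inhibitors. Spin at 14,000 × g for 10 minutes to clear debris, and save some of each input. Reserve nuclear extraction for candidates left in the pellet.
3. Mix about 500 µg of lysate with 30 µg of immobilized bait in a capped column overnight at 4°C. Add no NAD⁺, since it allows turnover. Run both lysates on tag-only columns to reveal background.
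4. Wash five times in lysis buffer to remove unbound protein. Remove detergent during sample preparation, as it interferes with LC-MS/MS.
5. Divide each protein's bound intensity by its intensity in the matching input, because treatment may change abundance. Prioritize bait-specific proteins whose ratio rises. Partners that bind regardless of acylation may appear equally in both conditions.
6. Immunoprecipitate candidates from parallel samples lysed with 10 mM nicotinamide and 1 µM trichostatin A to preserve modifications. Probe several acyl groups, since acetylation may be scant while another rises. Whether these inhibitors help during bait binding is untested.
7. Confirm hits by direct deacylation assay. Nicotinamide affects many sirtuins, and the group that accumulates need not be the one SIRT5 removes.

Pretreatment rests on qualitative evidence from a single enzyme and prey pair, so pilot both conditions with a known substrate first.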